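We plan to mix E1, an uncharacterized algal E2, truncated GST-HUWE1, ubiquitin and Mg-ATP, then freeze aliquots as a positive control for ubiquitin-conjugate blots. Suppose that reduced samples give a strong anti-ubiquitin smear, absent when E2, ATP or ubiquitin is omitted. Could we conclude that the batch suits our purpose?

Antibody cross-reaction with the enzymes would be the first concern, but your blank no-ubiquitin lane would contain them all.

Omitting a whole reagent does leave open why it matters. In cytometry, leaving out antibodies cannot reveal that mast cells bind them nonspecifically, so stickiness passes for recognition. Similarly, this ligase can produce polyubiquitin with an E2 variant that cannot carry ubiquitin, and calling your E2 active would take a thioester assay and a catalytically dead control.

That could well be happening in your tube, but it misleads only when the conclusion concerns how the product arose. You just need conjugates, and an ATP-dependent ubiquitin smear that survives reduction supplies them by either route. So yes, the batch would suit. Stop the reaction in sample buffer, freeze the aliquots, and load one on each blot.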